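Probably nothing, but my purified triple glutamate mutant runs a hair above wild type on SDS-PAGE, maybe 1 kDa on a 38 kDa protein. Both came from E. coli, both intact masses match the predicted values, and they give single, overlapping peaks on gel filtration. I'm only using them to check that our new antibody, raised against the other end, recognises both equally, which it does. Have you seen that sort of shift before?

That small upward shift is well known with glutamate and aspartate substitutions, and nothing is wrong. Extra negative charge is thought to reduce local SDS binding, so the protein runs slightly more slowly than its mass predicts. An apparent 1 kDa from three glutamates is quite ordinary.

Your intact masses rule out an unexpected extension or modification, and the overlapping gel filtration peaks argue against aggregation or a gross structural change. The antibody comparison stands, with no further checks needed. If the blot goes into a figure, just mention the shift and the confirmed masses in the legend.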